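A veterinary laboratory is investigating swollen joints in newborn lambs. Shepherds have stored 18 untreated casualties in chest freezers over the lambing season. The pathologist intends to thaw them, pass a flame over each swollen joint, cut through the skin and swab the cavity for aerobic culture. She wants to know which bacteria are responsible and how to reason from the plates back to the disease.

The blade will cross woolly skin on a thawed carcass, so each plate has two possible sources: joint and skin.

Let p be the probability of recovering an organism from the joint, and c the probability of introducing it from outside. Assuming independence:

P(growth) = p + (1 − p)c.

Growth therefore approximates infection only when c is small. Brief flaming can leave c large, because hair and folds shelter bacteria that may have multiplied during thawing.

First, reduce c with a liquid that reaches those shelters. Clean the skin, wet it with 70% alcohol, let it dry completely and remove the bottle and wipes. Then flame for 2–4 seconds, incise with a fresh sterile blade and swab without touching the edges.

Second, estimate what remains. Sample a normal-looking opposite joint first. There p should be low, so P(growth) approximates c, although hidden infection inflates it. Trust organisms that are clearly commoner in diseased joints.

Support for this preparation is limited and comes from piglets, so track mixed cultures divided by joints sampled in your lambs.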